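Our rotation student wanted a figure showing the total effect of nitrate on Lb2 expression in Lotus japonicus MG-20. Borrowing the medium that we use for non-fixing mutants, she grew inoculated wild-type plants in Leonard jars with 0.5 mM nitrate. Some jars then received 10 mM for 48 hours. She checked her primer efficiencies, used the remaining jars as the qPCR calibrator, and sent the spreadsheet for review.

Lb2 transcripts can drop by about half within two days at 0.5 mM nitrate, even though that concentration leaves nodulation intact. Her calibrator may therefore be partly repressed, and careful pipetting cannot repair that. The relationship is apparent fold repression = true fold repression × (1 − f), where f is the share already lost.

Non-fixing mutants need supplementary nitrogen, but her wild type can obtain its own. She should repeat the experiment with jars kept nitrogen-free from inoculation. For the closing 48 hours of week four, one set stays untouched, one gets 0.5 mM KNO₃, one gets 10 mM KNO₃ and one gets 10 mM KCl. The untouched set becomes the calibrator, and f is one minus the relative expression of the 0.5 mM set. A primer in the 5′ untranslated region will distinguish Lb2 from Lb1. Rising class 1 phytoglobin transcripts at 10 mM would argue against general RNA loss.

Meanwhile, her caption should read "0.5 versus 10 mM nitrate." Simply doubling her fold change is unjustified, since month-long exposure may act differently. A few jars maintained on the borrowed medium would settle that.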